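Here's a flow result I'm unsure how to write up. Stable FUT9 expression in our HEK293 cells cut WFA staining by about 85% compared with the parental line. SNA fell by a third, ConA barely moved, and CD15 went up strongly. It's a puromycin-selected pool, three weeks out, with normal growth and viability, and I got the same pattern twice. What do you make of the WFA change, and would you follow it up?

FUT9 is probably converting LacdiNAc to fucosylated LacdiNAc (LDN-F), which WFA binds poorly. HEK293 cells make LacdiNAc, and FUT9 can use it as an acceptor. The CD15 rise shows the enzyme is active, the SNA drop fits competition with alpha-2,6-sialylation, and steady ConA argues against a gross N-glycosylation defect.

I would follow it up, because WFA alone can't distinguish masked LacdiNAc from reduced synthesis, whether caused by Golgi disturbance or selection. The quickest test is anti-LDN-F staining, ideally against an empty-vector pool. Alternatively, treat lysate with alpha-1,3/4-fucosidase and blot with WFA. Recovery supports masking, though a negative result is weaker because these enzymes vary in activity on LDN-F. Use CD15 loss as a digestion control.

For publication, I'd add N-glycan MS/MS to locate the fucose, plus a catalytically inactive FUT9 pool. If both LacdiNAc and LDN-F are scarce, check B4GALNT3 and B4GALNT4 expression. Freeze some cells now, since pools drift, and co-stain WFA with CD15 to see whether the residual signal comes from poor expressers.

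For now, you could write: "FUT9 expression reduced WFA staining by approximately 85% relative to parental cells in two experiments, consistent with fucosylation of LacdiNAc, although reduced LacdiNAc synthesis was not excluded." State whether both experiments used the same pool.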